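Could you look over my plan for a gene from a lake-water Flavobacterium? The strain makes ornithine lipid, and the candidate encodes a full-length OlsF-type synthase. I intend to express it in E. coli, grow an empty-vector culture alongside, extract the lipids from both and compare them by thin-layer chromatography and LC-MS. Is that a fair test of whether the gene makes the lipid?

Yes, it is. Cellular lipids can mislead with GH3-like enzymes that use free fatty acids. Such an enzyme can make nothing detectable in living E. coli yet work in lysate given fatty acid, amino acid, ATP and Mg²⁺, so it needs a lysate test with both palmitate and the expected hydroxy acid before rejection. Your candidate is an OlsF-type synthase, and living E. coli is an appropriate screen for that family. Run the two cultures as planned, and call it a hit if LC-MS identifies ornithine lipid that the control lacks.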